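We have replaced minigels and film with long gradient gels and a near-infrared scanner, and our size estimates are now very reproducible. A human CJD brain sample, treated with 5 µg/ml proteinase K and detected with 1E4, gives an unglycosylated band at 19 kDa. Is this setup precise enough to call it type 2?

Precision cannot settle this, and your type is undetermined. With 1E4 at that dose, type 1 and protease-sensitive abnormal PrP can both give 19 kDa, so too little enzyme can make the fragment look smaller. How often is unknown.

Digest aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C. Read the band that survives above 25 µg/ml, where known type 1 shows 21 kDa, known type 2 shows 19 kDa and non-CJD brain shows nothing. Call type 2 only if 19 kDa persists and 3F4 also detects it.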